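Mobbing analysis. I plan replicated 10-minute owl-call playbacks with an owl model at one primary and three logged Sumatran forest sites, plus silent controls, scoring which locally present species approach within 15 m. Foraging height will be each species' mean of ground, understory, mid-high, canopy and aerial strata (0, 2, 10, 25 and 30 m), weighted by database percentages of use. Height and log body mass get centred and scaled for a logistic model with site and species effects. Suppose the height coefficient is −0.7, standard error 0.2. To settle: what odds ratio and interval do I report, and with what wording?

I picture a bird hearing the owl call, moving through the vegetation and perhaps coming within 15 m during the ten minutes. A canopy bird has farther to travel than an understory bird, so the outcome I am describing is close approach, which need not equal interest. The silent controls will show how often birds come that close anyway.

I also wonder whether 25 and 30 m overstate the heights birds use in logged forest. Shrinking all heights proportionally would leave the standardised predictor unchanged. Compressing only the upper strata would shift it somewhat, but ground foragers would remain low and canopy foragers high. Erasing an effect of 3.5 standard errors would probably require substantial reordering of species, which plausible heights would not produce.

The odds ratio is exp(−0.7), and its Wald limits are exp(−0.7 ± 1.96 × 0.2). I would report: "Controlling for body mass and accounting for site and species, each one-standard-deviation increase in database-derived foraging height was associated with approximately halved odds of approaching within 15 m (odds ratio 0.50, 95% CI 0.34–0.73)." I would give that standard deviation in metres and list the assumed stratum heights, taking care to say odds, since the probability does not necessarily halve.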